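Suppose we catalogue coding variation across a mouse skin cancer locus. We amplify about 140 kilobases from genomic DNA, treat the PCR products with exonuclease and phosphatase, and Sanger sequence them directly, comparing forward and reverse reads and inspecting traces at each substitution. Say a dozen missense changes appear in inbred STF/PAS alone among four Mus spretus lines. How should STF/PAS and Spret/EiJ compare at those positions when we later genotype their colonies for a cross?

We would expect the two lines to differ at all twelve positions, taking Spret/EiJ to be one of the other three we sequenced. Inbreeding makes nearly every site homozygous, so the animals we catalogued should represent their colonies.

That expectation would fail if the changes arose in our tubes, and across 140 kilobases the polymerase will certainly make mistakes. However, we sequenced the products directly, so each trace averages a vast population of molecules. Even a first-cycle error would occupy a tiny fraction of the product, because ten nanograms of mouse DNA supplies roughly three thousand starting copies. To get a clean false substitution, we would need to have cloned a single molecule or started from almost no template. Miscalled bases are also unlikely to survive comparison of both strands and inspection of the traces.

We can therefore treat the variants as inherited differences. STF/PAS mice should be homozygous for the twelve missense alleles, Spret/EiJ mice homozygous for the alternatives, and their F1 offspring heterozygous at every position.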